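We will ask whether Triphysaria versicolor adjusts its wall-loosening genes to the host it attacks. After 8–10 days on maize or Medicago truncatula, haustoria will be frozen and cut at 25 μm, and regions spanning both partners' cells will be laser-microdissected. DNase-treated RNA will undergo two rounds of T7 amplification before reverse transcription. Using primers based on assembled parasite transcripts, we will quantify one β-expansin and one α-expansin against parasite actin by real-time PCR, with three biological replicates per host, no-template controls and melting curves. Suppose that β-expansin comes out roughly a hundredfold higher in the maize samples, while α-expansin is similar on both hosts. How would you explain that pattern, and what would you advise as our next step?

Real-time PCR works most simply on RNA from one species, where anything the primers amplify belongs to that organism. Your samples contain two, and grasses express a large β-expansin family, so maize transcripts could in principle give this pattern. No-template controls would miss that, and a host product could melt as one clean peak.

To explain a hundredfold difference, however, the maize product would have to supply about 99% of the signal. Triphysaria and maize lie on opposite sides of the eudicot–monocot split, and their expansins should differ enough to leave several mismatches in each gene-specific primer. Efficient amplification is therefore unlikely. A maize contig mislabelled as parasite would be more serious, but a sequence search would readily expose it. Host amplification of actin could shift the normalisation, but it would move both expansins together, and your α-expansin is steady.

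The method also assumes that template abundance reflects the original RNA, whereas two T7 rounds shorten transcripts and favour their 3′ ends. Here you compare the same amplicon across identically treated samples, so most of that bias cancels. Differences in RNA quality might leave a few-fold error, but hardly a consistent hundredfold one.

The likeliest explanation is that the parasite selectively raises this β-expansin at the maize interface. That makes functional sense, since grass walls are rich in arabinoxylan and respond well to β-expansins, whereas Medicago has walls richer in pectin and xyloglucan. The α-expansin may serve haustorial growth on either host. Expression alone does not show which partner's wall is loosened.

I would sequence the amplicon and run host-only RNA as a quick confirmation, then move to in situ hybridisation to locate the expressing cells. Additional grass and eudicot hosts would show whether the response follows wall type, and RNAi in transformed parasite roots would test whether it matters for invading maize.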